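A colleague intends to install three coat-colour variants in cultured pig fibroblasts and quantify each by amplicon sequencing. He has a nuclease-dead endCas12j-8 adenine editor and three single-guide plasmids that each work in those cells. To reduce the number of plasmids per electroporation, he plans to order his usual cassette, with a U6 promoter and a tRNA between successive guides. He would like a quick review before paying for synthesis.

Try an array containing only direct repeats and spacers before paying for the tRNA cassette.

The argument for tRNAs comes from biochemistry. Cas12j enzymes use RuvC to divide an array into guides in vitro, and this editor's RuvC site is inactive. Nevertheless, endCas12j-8 base editors edit three sites in transfected HEK293T cells with nothing but repeats between the spacers. An inactive RuvC site is therefore not enough reason to commit to a longer, more complicated construct.

That behaviour is known for three-spacer plasmid arrays in drug-selected HEK293T cells. It isn't established for pig fibroblasts, so here the simple array is a candidate to check against the guides he already owns. I suggest the following.

1. Keep the endCas12j-8 editor. Its five arginine substitutions improve base editing, often by severalfold or more.
2. Reuse the three spacers that work in these fibroblasts, so that a poor spacer can't be mistaken for a poor array.
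3. Clone them downstream of a single U6 promoter, putting a direct repeat ahead of each.
4. Electroporate parallel cultures with either this plasmid or a mix of the three single-guide plasmids. Hold editor DNA constant, and make the total guide DNA the same in both.
5. Handle the cultures alike and compare A-to-G conversion at each intended base. Wherever the array comes out consistently lower, it is reducing efficiency.

He can also include a version ending in one self-cleaving HDV ribozyme. In HEK293T cells, that is the form known to edit about as well as separate guides, and it still needs no inserts between them.

My recommendation is to hold the tRNA order and run this comparison. He should adopt the array if it performs well at all three targets, and otherwise carry on with his separate guide plasmids.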